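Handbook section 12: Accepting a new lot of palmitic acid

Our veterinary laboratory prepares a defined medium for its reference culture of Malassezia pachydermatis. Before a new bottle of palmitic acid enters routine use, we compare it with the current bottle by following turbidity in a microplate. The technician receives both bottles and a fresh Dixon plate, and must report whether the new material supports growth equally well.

1. Dissolve each lot at 10 mM in warm 10% Tergitol NP-40 (not Nonidet P-40), filter, and rewarm before dispensing. At 1%, this carrier allows efficient growth on palmitic or oleic acid without feeding cells itself.
2. Never substitute Brij-58 from Saccharomyces synthase mutant recipes, because good lots would fail. Starved M. pachydermatis and M. furfur do not grow in it, even with 1 mM of either acid.
3. Collect colonies in water and shake 5 million cells per ml for three days at 33°C in minimal medium lacking lipid and detergent. This depletes leftover lipid, a possible source of the faint growth once credited to Brij media.
4. Dilute stock and cells tenfold into minimal medium, at 150 µl per well. Include Tergitol-only cultures, which must stay clear.
5. Record OD600 hourly for 72 hours, shaking at 33°C. Compare lots after subtracting their cell-free blanks and checking microscopically, because palmitic acid can aggregate.
6. Whenever the reference strain changes, test both carriers with and without palmitic acid. Support is limited to one strain per species and is thinner for Brij failure in M. pachydermatis.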